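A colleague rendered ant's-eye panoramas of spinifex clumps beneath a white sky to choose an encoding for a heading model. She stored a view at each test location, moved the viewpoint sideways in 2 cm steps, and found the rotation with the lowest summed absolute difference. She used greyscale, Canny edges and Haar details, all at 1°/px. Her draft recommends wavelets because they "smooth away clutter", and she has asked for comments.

The recommendation does not follow yet, because two things change between her conditions. Haar details and edges extract features, and they also blank the white sky. Greyscale alone is left with huge differences around clump outlines, probably making it track the nearest and least stable objects.

She should export the renderer's sky mask, assign zero to those pixels in stored and displaced views, and leave plants and soil as they are. After confirming that outline contrast has fallen, she should make this her main baseline and show raw greyscale beside it. At her resolution, that can be enough to bring the weakest contender level with edges and past wavelets, although her habitat may behave differently. Wavelets deserve credit only if they exceed it in the displacement reached before 10% of locations err by more than 22.5°.

The smoothing explanation also needs testing. She should add 0.5, 2 and 4°/px and sum coefficient magnitudes down each column. I would expect distant vegetation to carry weight at fine resolution, with nearby clumps taking over as the image coarsens.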